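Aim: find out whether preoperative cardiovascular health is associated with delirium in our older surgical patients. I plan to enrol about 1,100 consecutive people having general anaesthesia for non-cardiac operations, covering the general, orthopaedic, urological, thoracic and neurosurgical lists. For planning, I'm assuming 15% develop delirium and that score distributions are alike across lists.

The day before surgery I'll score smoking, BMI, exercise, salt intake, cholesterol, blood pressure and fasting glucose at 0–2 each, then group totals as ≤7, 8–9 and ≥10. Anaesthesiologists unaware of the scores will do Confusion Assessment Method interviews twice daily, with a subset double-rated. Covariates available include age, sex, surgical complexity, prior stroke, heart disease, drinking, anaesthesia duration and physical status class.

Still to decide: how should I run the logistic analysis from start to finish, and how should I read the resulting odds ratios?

You should have about 165 events, enough for roughly 15 prespecified parameters. Neurosurgery could raise delirium risk, but to confound the association it must also track the score. With similar distributions across lists, that distortion should be small, and adjusting for list covers it. Adjustment itself needs some thought, because stroke, heart disease and physical status may partly carry the effect of poor cardiovascular health.

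Your pooled analysis is sound. Exclude preoperative delirium, define the outcome as any positive assessment within a fixed window, and report rater agreement and unassessable patients. Check that higher scores mean better health and use ≤7 as the reference. Fit a crude model, then a primary model with age, sex, drinking, list and complexity, then one adding the remaining covariates. Impute missing covariates, check nonlinearity, collinearity and calibration, and test the continuous score for trend. Repeat without neurosurgery as a sensitivity analysis.

Report each odds ratio with its 95% interval. A value of 0.60 for ≥10 means 40% lower odds than for ≤7 at the same covariate values, equivalent to risk falling from 20% to about 13%, so give adjusted risks too. Read this as an association, since baseline cognition and frailty remain unmeasured.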